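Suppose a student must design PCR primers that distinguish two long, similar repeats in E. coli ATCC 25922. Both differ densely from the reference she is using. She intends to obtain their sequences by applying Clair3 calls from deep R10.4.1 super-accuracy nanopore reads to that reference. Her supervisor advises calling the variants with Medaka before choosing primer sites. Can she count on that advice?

Yes. In this repeat pair, Medaka recovers real SNPs that Clair3 and most other callers miss even with deep, accurate reads. A template built from Clair3 calls would retain dozens of incorrect reference bases, any of which could fall under a primer.

Run Medaka with the model matching the basecaller, and build the template from its calls. Before treating any stretch as unchanged, confirm that ample primary alignments reaching well into unique flanks match it as cleanly as reads match single-copy sequence. Mark unsettled stretches as unresolved, and place the primers in the settled sequence.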